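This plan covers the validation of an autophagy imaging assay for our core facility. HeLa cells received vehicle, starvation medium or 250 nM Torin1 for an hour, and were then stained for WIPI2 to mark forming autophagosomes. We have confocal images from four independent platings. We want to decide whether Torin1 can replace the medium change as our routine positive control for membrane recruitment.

Substituting a drug for starvation can fail when the readout is Rag-dependent binding to lysosomes. Inhibitors trap mTORC1 there, which may explain why they remove AP-5/SPG11/SPG15 while starvation recruits it. WIPI2, however, binds nascent autophagosomes without docking on Rags, and both treatments relieve the same brake on autophagy initiation.

We will therefore make the standard comparison. We will count puncta using one threshold, include empty cells, and divide each treatment mean by its plating's vehicle mean. We will adopt Torin1 if it consistently gives a clear increase.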